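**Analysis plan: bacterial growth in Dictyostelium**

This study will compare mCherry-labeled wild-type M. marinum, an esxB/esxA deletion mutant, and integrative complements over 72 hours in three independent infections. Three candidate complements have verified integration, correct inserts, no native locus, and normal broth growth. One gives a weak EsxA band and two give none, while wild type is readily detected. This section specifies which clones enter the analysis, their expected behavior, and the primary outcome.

All three clones will be included on genotype and reported. We provisionally expect near-wild-type growth from each, because the EsxA needed for growth appears to lie below what a blot can detect. Excluding bandless clones could therefore remove working controls. The primary outcome will be (complement − mutant)/(wild type − mutant), calculated from 72-hour fluorescence fold changes, with uncertainty estimated between experiments. Values reproducibly near one will indicate rescue, and expression will be reported separately. Because the supporting evidence is limited, each clone's measured growth will decide its acceptance.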